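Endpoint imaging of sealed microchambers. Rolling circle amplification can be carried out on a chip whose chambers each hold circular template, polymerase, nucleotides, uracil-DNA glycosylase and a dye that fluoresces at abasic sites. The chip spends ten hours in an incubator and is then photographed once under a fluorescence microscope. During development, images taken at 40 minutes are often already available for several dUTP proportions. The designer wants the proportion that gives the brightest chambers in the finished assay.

Base the choice on ten-hour images, because the order of brightness reverses during prolonged synthesis. Abundant dUTP is favored for approximately 100 minutes, whereas proportions under about 2% eventually overtake it. Load separate chips with 0, 0.5, 1, 2, 10 and 100% dUTP, leaving combined dUTP and dTTP unchanged. Image them periodically through the tenth hour, correct for the dUTP-free chip, and select the highest final intensity. Extend the range downward if 0.5% is best. These thresholds are not established for every format and need confirming in the device itself.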